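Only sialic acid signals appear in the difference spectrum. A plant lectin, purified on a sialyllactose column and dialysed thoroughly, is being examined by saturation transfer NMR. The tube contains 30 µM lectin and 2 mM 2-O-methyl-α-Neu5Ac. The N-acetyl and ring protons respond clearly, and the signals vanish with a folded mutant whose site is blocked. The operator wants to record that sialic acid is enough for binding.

No corrective action is needed. Signals confined to sialic acid can mislead when the ligand is an oligosaccharide, because an adjoining sugar may make essential contacts without showing any transfer. The ligand in this tube is a monosaccharide glycoside, so no adjoining sugar exists, and the mutant supports binding at the proper site. Process the spectrum normally, dividing each resolved difference signal by its off-resonance intensity. Record that α-linked sialic acid suffices for detectable binding at 2 mM, without implying that it binds as tightly as longer glycans.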